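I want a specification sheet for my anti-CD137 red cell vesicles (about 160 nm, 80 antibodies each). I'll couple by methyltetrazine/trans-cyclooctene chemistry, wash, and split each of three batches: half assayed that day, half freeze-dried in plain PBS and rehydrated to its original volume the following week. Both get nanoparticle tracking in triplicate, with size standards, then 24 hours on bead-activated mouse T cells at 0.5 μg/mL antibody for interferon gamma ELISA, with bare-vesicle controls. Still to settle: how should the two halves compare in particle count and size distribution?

I start with what tracking measures: it counts light-scattering objects and sizes them by diffusion. A clump counts as one large particle, while a resealed, emptied vesicle can pass for an intact one. If drying did no harm, I'd see matching counts and overlapping peaks near 160 nm.

Can I expect that in plain PBS? Freezing concentrates vesicles and salt together, and phosphate crystallisation can lower the pH by a few units. Drying then strips water from the membranes with no sugar to replace it. The covalent click linkage should survive, but I'd expect substantial fusion and aggregation. Merely pairing up half the vesicles would cut the count by a quarter, and restoring the volume won't reverse that.

Could the ELISA reassure me falsely? Yes, because dosing by antibody conceals particle loss, and clumps may still cluster CD137 effectively.

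So I expect the freeze-dried half to have fewer particles, a larger mean size and a broader distribution with a tail at several hundred nanometres. Fragments may partly mask the loss, and the largest clumps will escape tracking, so the exact change needs measuring. I'd base the specification on fresh material and add an aliquot dried with roughly 5 to 10% trehalose or sucrose before claiming equivalence after storage.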